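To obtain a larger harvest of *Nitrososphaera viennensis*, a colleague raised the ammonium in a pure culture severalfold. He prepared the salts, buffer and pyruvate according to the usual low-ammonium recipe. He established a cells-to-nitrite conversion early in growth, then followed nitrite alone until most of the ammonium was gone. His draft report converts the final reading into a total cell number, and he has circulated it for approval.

The reported total could include a large number of cells that never grew. His conversion assumes that growth tracked oxidation throughout, but he raised ammonium while holding pyruvate fixed. Pyruvate is expended in neutralizing peroxide, so demand increases with ammonia turnover. After it runs low, cell density can stay flat despite rising nitrite, and extrapolation can be too high by half or more.

He should replace the estimate with a final count, or with extracted DNA measured fluorometrically and calibrated against qPCR. Failing that, he should plan on the last measured density or an established plateau for that medium, allowing for harvesting losses.

The most useful change for the next run is to supply at least one mole of pyruvate for every two moles of ammonium, including later additions. He should also screen for bacteria, which the richer medium encourages. Because this proportion has had little testing, he should continue counting to the end and confirm that cells gained per unit of nitrite remain roughly constant.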